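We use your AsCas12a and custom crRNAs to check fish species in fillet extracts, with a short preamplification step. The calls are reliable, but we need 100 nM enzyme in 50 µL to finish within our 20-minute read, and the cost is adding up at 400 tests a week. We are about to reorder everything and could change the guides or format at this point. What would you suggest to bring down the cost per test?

I would cut the volume first and screen a few new guides before placing the full order. You now use 5 pmol of enzyme per test, or 2 nmol a week. Running 15 µL at 25 nM would use about 13 times less, and is a reasonable goal after preamplification.

1. Shrink the reaction to 10 to 20 µL at the same concentrations. This alone saves 60 to 80% of the detection reagents. Use a sealed, black, low-volume 384-well plate, or PCR tubes in a qPCR instrument, and keep the amplicon at about 10% of the volume.

2. Compare three or four guides per species with your current one. Needing 100 nM suggests a slow guide or suboptimal conditions. Choose TTTV PAMs, avoid spacers that fold strongly, and place differences between species in the PAM or seed.

3. Titrate the enzyme at 100, 50, 25 and 10 nM. Preassemble it with a 1.2 to 2-fold excess of crRNA for 10 to 15 minutes at room temperature.

4. Try more reporter, for example 0.5 to 1 µM if you use less now. Cleavage usually speeds up with reporter concentration, though you should check the added cost and background. Also compare 10 and 15 mM magnesium, and keep salt low.

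5. Test LbCas12a alongside if you are replacing the guides anyway. It often gives faster reporter cleavage at 37 °C, but order crRNAs with its own repeat.

If the signal remains slow, try a few more PCR cycles or five more minutes of isothermal amplification, which can be cheaper than extra enzyme. I would stay with fluorescence, as lateral flow strips usually cost more per test.

Before buying in bulk, run the new conditions beside the old on 20 to 30 known extracts, including your weakest samples and the closest substitute species. If you must order today, keep the validated guides and take the volume saving.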